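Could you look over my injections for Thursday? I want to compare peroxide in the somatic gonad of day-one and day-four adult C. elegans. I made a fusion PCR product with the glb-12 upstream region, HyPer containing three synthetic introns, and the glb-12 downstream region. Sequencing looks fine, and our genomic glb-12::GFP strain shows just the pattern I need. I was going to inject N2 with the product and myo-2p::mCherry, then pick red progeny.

Add the native glb-12 introns to that mix. Your GFP strain has them, and those flanks need them to drive expression in the somatic gonad. The three synthetic introns will not do that job, so you could establish red lines with no HyPer where you need it. You can keep your existing product.

Before Thursday, run three short PCRs on N2 genomic DNA: one across intron 1, one across introns 2 and 3, and one across intron 4. Purify them. Prepare the mix with final concentrations of 2–6 ng/µL for each fragment, 50 ng/µL for the HyPer product and 2.5 ng/µL for the marker. If you top up with carrier, count the fragments in your total. Inject a second mix without fragments as a control.

The pieces probably act by joining the same array as HyPer, although neither the mechanism nor the size of the benefit is established. Examine the somatic gonad in at least ten animals from several lines, using the control lines and your GFP strain as references. At both ages, collect ratios only from animals with unmistakable signal there.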